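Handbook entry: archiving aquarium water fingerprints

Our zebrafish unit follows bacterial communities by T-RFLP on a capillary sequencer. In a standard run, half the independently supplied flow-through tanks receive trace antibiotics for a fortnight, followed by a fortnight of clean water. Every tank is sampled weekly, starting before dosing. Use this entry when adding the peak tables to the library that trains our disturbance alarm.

1. Record dosing separately from class. Water may take two weeks to shift and lose that shift within a week of washout, even while skin stays altered.
2. Normalise peak areas and calculate Bray–Curtis distances among training tanks. Run PERMANOVA against same-day controls, permuting tanks, because untreated water drifts.
3. Enter "disturbed" only where treated-to-control distances clearly exceed control-to-control and baseline distances. Control-like positives encourage false alarms.
4. Enter control-like washout sets as "no detectable disturbance" and omit doubtful sets.
5. Repeat this every run, since the timing is poorly established.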